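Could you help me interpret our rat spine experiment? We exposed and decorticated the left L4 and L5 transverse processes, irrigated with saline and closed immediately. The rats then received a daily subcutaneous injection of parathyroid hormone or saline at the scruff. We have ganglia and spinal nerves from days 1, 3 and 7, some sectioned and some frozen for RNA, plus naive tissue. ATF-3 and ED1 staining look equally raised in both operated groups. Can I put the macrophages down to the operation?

Yes, provided the counts confirm your impression. That reading becomes unsafe when both groups receive an implanted carrier. A buffer-soaked collagen sponge can bring macrophages into nearby ganglia without apparent contact, and ATF-3 may look the same with or without it. Your treatment was injected at the scruff and you closed without an implant, so your saline group already represents surgery alone. You need no additional group.

1. Code the slides so that the scorer does not know the treatment. Use the same spinal levels, section spacing and staining thresholds throughout.

2. Score the percentage of neurons with ATF-3-positive nuclei. This injury response can be visible by day 1.

3. Count ED1-positive cells per tissue area, separately in ganglion and spinal nerve. Give day 7 the most attention, because macrophages may not be prominent earlier. Average the sections to obtain one value per rat for each tissue.

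4. Estimate the surgical effect as the saline group minus naive, for each outcome and day. This is the comparison that answers your question.

5. Estimate the drug effect as the hormone group minus the saline group. Give confidence intervals for both differences, since similar means in small groups can conceal a modest effect.

6. Measure inflammatory transcripts in the frozen tissue, including day 3, when a drug response could appear despite similar cell counts later. Consider those results and the timing before describing the macrophages as harmful, because they also take part in repair.

If the saline group exceeds naive and the hormone adds nothing measurable, report that the operation increased ATF-3 and macrophage density, with no detectable added effect of parathyroid hormone.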